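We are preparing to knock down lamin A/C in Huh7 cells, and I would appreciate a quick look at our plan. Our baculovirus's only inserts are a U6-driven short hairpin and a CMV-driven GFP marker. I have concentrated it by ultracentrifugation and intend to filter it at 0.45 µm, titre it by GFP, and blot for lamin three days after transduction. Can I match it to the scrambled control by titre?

Baculovirus genome delivery largely survives filtration of a concentrated stock. What can be badly reduced is delivery of soluble protein loaded under the envelope in insect cells. Your hairpin is transcribed from U6 inside the Huh7 cells, so you depend on DNA alone and your plan is sound.

Filter both stocks, then titre each by GFP at 24 hours: multiply the cell number by 0.1 and divide by the mL giving 10% positive cells. Apply equal transducing units per cell of hairpin and scrambled virus, and blot as planned.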